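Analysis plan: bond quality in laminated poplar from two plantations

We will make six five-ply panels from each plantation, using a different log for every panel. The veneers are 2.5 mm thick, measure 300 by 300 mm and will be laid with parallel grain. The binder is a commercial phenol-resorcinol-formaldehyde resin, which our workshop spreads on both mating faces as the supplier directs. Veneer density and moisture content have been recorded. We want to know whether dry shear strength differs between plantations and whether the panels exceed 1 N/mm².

We will keep the workshop's usual spreading practice. Coating both faces is a concern when citric acid is the sole binder between veneers. The wood's own polymers then form the bond, and two equally treated faces can delaminate, so each joint should pair a treated face with bare wood. Our resin cures into an adhesive layer of its own, and spreading it on both faces helps it wet the wood. We therefore need no extra group with single-face coating.

1. Condition all veneers together until they reach the moisture range on the resin's data sheet.
2. Make the panels in pairs, one from each plantation, sharing a resin batch. Randomise the order within each pair.
3. Multiply the specified spread per joint, in g/m², by 0.09 m² to obtain the resin mass. Divide it equally between the mating faces, checking by weight.
4. Assemble and press to the supplier's instructions, keeping assembly time, pressure, temperature and curing time constant.
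5. Condition the cured panels, trim them and record any open joints on the cut edges.
6. Cut eight shear specimens from matching positions in each panel, and test them in random order under coded labels.
7. Divide each failure load in newtons by the sheared area in square millimetres. Record the percentage of wood failure too.
8. Average the specimens within each panel. The panel is the experimental unit, because its specimens share a log and a pressing.
9. Calculate the difference between plantations within each pair. Report the mean difference with a 95% confidence interval, given by the mean ± 2.571 × s/√6, where s is the standard deviation of the six differences.
10. Compare each panel mean with 1 N/mm², and plot strength against veneer density.

Any delaminated panel will be reported and checked for the ordinary faults of unsuitable moisture, insufficient resin, excessive assembly time and incomplete cure.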